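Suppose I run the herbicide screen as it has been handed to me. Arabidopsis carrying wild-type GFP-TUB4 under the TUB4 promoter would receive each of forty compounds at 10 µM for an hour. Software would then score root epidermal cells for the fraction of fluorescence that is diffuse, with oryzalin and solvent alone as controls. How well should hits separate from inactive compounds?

The score treats free label as evidence that a polymer has come apart. Yet label can also be free because it never went in. Wherever a tissue assembles a tagged subunit poorly, the baseline already resembles complete disruption, and a real disruption has little room to register.

That is the position with this fusion, which marks microtubules in aerial tissues but is cytosolic in roots. I should expect hardly any separation, even between oryzalin and solvent. Against a fixed threshold everything might look active, and against the solvent control I would discard real hits.

For a root assay I need GFP-TUB4 with Thr166 replaced by alanine, still under its own promoter. It labels root microtubules strongly, probably by escaping phosphorylation, and no growth defects have been reported. I'll look through about ten lines for clear filaments in untreated roots, then run the two controls, which should now differ plainly. Since the variant's dynamics haven't been shown to be normal, I'll confirm hits from the T166A line by antibody staining of untransformed roots.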